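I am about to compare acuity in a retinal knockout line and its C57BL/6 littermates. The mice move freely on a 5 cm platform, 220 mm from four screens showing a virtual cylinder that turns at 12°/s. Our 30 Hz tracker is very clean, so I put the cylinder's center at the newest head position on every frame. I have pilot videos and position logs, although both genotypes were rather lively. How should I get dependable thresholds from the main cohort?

Change the centering before you collect more data, because it may be causing that liveliness. Each sudden correction swells the stripes on one side, much as a looming object would. The mouse jerks, the cylinder follows, and the mouse jerks again. Clean tracking does not prevent this, and the interruptions could lower apparent acuity.

Set the center to the average of the latest 20 head positions, filling the buffer initially with the first valid one. Keep stripe rotation and the head angles you score outside this filter.

Tuning matters most, since the evidence is qualitative and 20 frames is only a starting value. Run live mice, because your videos cannot respond to new settings. Extend the window until cylinder shifts stop setting off repeated jerks, then use it for both genotypes. A temporary 10 mm offset costs only about 5% in spatial frequency.

Finally, calculate the fraction of frames with head velocity within 9°/s of the stimulus, subtract the equivalent stationary-grating score, and take the half-maximum of a logistic fitted to the curve's falling side.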